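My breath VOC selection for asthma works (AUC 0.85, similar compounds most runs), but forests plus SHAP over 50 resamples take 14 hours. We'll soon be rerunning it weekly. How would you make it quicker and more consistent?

I'd cut the SHAP cost first, since it usually dominates. Time fitting and explaining separately on one resample, and make sure you're using TreeExplainer, as KernelExplainer is vastly slower. Explain only about 100 held-out samples per resample, and try 300 to 500 trees with depth capped around 8 and at least 5 samples per leaf. Then run resamples in parallel with one thread each, and reuse fixed hyperparameters.

If fitting is cheap, also try ranking by Gini importance averaged over about 20 forests per resample. It comes free with each fit and can give steadier selections than SHAP. That doesn't hold everywhere, so compare selection frequencies on identical resamples. Gini favours variables with many distinct values, so take care if you include categorical predictors.

For consistency, keep all 50 resamples and select by frequency, for example compounds ranking in the top 20 in at least 70% of them. Group VOCs correlated above about 0.8 and score them together, so that related compounds stop splitting the vote. Fix seeds and package versions, and keep each participant's split assignments from week to week, with repeat samples together.

Compare the faster version once against your 14-hour run. I'd accept it if AUC stays within about 0.02 and the core compounds return. If it's still too slow, ranger's corrected impurity importance costs little more than fitting, and you can save SHAP for the final model. Elastic net is quicker still, and preferable if it matches your AUC.

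If each week adds only a few people, score them with a frozen model and reselect monthly. That also gives you prospective validation and an early warning of instrument drift.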